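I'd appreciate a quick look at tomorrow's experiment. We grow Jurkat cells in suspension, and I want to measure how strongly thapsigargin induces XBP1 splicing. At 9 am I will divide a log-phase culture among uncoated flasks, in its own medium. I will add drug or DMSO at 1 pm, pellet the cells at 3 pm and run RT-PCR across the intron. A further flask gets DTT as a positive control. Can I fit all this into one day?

Yes, keep your schedule. A day's rest is needed when freshly passaged cells splice Xbp1 as they attach and flatten, as MC3T3-E1 cells do, most strongly about six hours after seeding. Your Jurkat cells stay in suspension and never spread on a surface, so that reason for waiting does not apply. Harvest the flasks together, confirm that DTT worked, and calculate spliced/(spliced + unspliced) from the band intensities. Use the DMSO flask as your baseline in the usual way, and report both fractions and the fold induction across independent repeats.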